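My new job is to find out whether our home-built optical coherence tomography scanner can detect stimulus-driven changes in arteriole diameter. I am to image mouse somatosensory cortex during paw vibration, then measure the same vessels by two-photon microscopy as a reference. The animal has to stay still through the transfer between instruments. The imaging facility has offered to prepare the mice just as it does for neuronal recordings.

First I must ask which drugs they give. If chlorprothixene is included, dilation could nearly disappear while wide-field neuronal activity looks fine, and I might blame the scanner. I will request roughly 1% isoflurane without that sedative, which tends to give a later but undiminished response. I will avoid exceeding about 1.5%, where weaker dilation is reported. The evidence is slim, comes mainly from auditory cortex and varies between groups. Before judging our instrument, I will therefore confirm by two-photon imaging that vibration produces dilation clearly above resting variation.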